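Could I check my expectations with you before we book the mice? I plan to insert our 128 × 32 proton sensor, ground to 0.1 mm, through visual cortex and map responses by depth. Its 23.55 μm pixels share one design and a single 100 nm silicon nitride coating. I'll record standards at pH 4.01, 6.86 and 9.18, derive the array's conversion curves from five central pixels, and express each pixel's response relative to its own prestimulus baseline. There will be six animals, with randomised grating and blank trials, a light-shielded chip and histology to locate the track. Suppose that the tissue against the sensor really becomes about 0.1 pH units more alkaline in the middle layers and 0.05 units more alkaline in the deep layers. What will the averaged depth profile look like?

My first question is whether five central pixels can stand in for the rest. Subtracting each pixel's baseline removes its offset but leaves any difference in gain. To erase your twofold contrast, though, sensitivity would have to vary about twofold with depth. With one design and one nitride coating, I'd expect roughly a few percent, and your standards let you check every pixel.

Next I compare buffer with brain. Calibrating at room temperature and recording at body temperature changes the slope by roughly 4%, and the different ionic background may alter it a little too. Both mainly rescale the whole profile.

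The sensor also sees extracellular voltage, which blank trials won't cancel because it is evoked by the stimulus. However, 0.1 pH units corresponds to roughly 5 to 6 mV, whereas visual field potentials are typically a few tenths of a millivolt and largely transient. That amounts to roughly 0.01 units or less.

I therefore expect the averaged profile to follow the real change, with an alkaline peak of about 0.1 units in the middle layers falling to about 0.05 in the deep layers. Aligning the six tracks by histology will leave the boundaries slightly smoothed, but the ratio should stay near two to one.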